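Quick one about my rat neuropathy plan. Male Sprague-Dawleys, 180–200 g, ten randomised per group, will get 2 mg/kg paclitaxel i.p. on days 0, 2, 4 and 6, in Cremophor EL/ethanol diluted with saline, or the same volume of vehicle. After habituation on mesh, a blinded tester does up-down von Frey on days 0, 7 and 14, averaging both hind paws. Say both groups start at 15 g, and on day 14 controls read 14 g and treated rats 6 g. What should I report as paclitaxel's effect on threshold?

Between the vial and the nerve, the main place to lose paclitaxel is the saline dilution, where it can precipitate on standing. Cremophor holds it in micelles, so a freshly prepared, clear solution should deliver close to the intended dose. Much of what is absorbed is then cleared by the liver, but that is already part of what 2 mg/kg i.p. means, and this schedule ordinarily produces hypersensitivity by day 14.

The vehicle also reaches the animal, and Cremophor can itself affect peripheral nerves. Provided your controls receive the same Cremophor/ethanol/saline mixture, its contribution is in both groups, along with injections, growth and repeated testing. Together these moved controls by only 1 g, against 9 g in treated rats.

The last place to lose something is the conversion of withdrawals into grams. The usual rat up-down series stops at about 15 g, so any higher threshold is recorded as 15. If many controls sit at that cutoff, the gap in uncapped thresholds could be larger than you record. That cannot create the fall to 6 g, which is well within range, so it only calls for stating the cutoff and how many rats reached it.

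Report that paclitaxel lowered the day 14 50% withdrawal threshold by 8 g relative to vehicle (6 versus 14 g, about 57% lower), indicating mechanical hypersensitivity. The difference in change from baseline is also 8 g. Give its confidence interval using each rat's two-paw average, with ten rats per group.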